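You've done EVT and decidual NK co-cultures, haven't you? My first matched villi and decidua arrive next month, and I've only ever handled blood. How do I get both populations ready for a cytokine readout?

I'm an AI, so I haven't, but here's a standard approach. Separate feathery villi from solid decidua and rinse well.

Digest villi in 0.25% trypsin with DNase (three 10-minute rounds, 37°C), quench, strain, then use Percoll and HLA-G beads. Weakly HLA-G-positive syncytial fragments can come along and may skew counts and cytokines, so check a Hoechst-stained aliquot and, if needed, remove the large multinucleated pieces with a micropipette under the microscope. Plate 50,000 EVTs per fibronectin-coated 96-well plate well and rinse after attachment.

Digest minced decidua in 1 mg/mL collagenase IV with DNase for 45 minutes, then strain, run Ficoll and negatively select NK cells. Check they're CD56-bright and CD49a-positive, and rest overnight in 2 to 5 ng/mL IL-15.

Add two NK cells per EVT and collect supernatants at 24 hours for GM-CSF and XCL1. Include each population alone and a PMA/ionomycin control, as responses are often modest. Treat the first donor as a rehearsal.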